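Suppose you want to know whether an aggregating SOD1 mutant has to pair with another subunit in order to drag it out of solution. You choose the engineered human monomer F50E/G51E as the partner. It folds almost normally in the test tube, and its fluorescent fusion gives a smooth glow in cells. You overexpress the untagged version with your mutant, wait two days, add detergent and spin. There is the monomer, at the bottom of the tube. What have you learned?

You have learned very little so far, because this monomer gets there by itself. Give it 48 hours of overexpression in HEK293FT cells, and it is roughly as insoluble as A4V, a severe ALS mutant. And that smooth glow? It tells you that a tagged version makes no visible inclusions, which is a different property from dissolving in detergent.

So begin with the partner alone. Match the tag, cells, expression level, harvest time and detergent to your real experiment. Divide pellet signal by supernatant signal, and set that number beside wild type and A4V. Only a value near wild type lets you use arrival in the pellet as your readout.

If it is high, compare cultures with and without the mutant at 24 and 48 hours. Resist subtracting a constant, since co-expression can alter the background itself. Then look separately for partner retained in inclusions after saponin treatment, testing each fusion alone and swapping tags.

Remember that this is an overexpression effect. We cannot assume it holds at natural levels or for every engineered monomer.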